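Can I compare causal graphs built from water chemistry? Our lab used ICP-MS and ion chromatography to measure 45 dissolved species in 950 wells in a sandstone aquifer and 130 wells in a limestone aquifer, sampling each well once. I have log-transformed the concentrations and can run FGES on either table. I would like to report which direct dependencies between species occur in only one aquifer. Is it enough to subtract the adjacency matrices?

Best answer: No. Whatever instrument produced the columns, 950 rows uncover subtle dependencies that 130 overlook, so shared chemistry will seem peculiar to sandstone. Refit on many resamples, note how often each edge occurs, and ask two separate questions.

What occurs only in sandstone? Resample each table with replacement at its original length and calculate f(sandstone, 950) − f(limestone, 130). Shortening the sandstone table may seem fairer, but it generally hides too many of the edges you want.

What occurs only in limestone? Reuse the limestone bootstraps, but now pick 130 sandstone wells without replacement for each refit. Calculate f(limestone, 130) − f(sandstone, 130). Your ability to detect limestone edges is untouched, while the deduction tends to fall. Expect similar or better AUROC, although precision may not improve.

Verify this on synthetic network pairs with your well counts and realistic concentration distributions. Choose thresholds there, and try PC alongside FGES. Treat the results as leads, because performance with unmeasured common causes, such as groundwater age, has not been established.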